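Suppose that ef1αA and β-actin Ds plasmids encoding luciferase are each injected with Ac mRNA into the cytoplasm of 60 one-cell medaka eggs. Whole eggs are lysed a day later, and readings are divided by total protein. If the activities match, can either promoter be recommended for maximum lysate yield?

Both candidates have been judged under just one condition. Since each may peak somewhere different, such a test underrates whichever is further from its peak. Some eggplant varieties likewise seem unable to make embryos from pollen on the standard medium, yet do so on another, for unknown reasons.

Here the untested alternative is the yolk, which also ends up in the lysate. A match establishes equality only in the cytoplasm, and choosing on it could sacrifice about 70% of the attainable activity.

Promoter and site must be chosen together. Yolk injection raises ef1αA output about 3.5-fold but does not help β-actin. Recommend ef1αA at 10 ng/µL with 100 ng/µL Ac mRNA, delivering 2–4 nL into the yolk, and inject about 75 eggs in place of 60 to offset extra deaths.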